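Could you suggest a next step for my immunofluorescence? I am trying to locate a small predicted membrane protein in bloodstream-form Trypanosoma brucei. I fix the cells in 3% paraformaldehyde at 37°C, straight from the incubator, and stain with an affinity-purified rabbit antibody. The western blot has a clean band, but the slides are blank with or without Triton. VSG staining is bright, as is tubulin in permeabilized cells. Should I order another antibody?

First repeat the experiment with cells chilled before fixation. Warm formaldehyde apparently cross-links VSG into a barrier over shorter proteins. Triton cannot open it, and both your controls stain regardless.

Dilute the culture with five volumes of ice-cold PBS (pH 7.5, 10 mM glucose, 40 mM sucrose). Pellet at 4°C, wash cold and resuspend cold. Add an equal volume of ice-cold 6% paraformaldehyde, hold at 0°C for 10 minutes, then wash, block and stain. Few proteins have been examined this way, so image a warm-fixed sample alongside at identical settings.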